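Can one matching measurement identify a substance? A drug separating from solution may share a Raman band with its melted form and be declared noncrystalline. However, an unreferenced crystal form can match too. Telling such twins apart takes an unrelated property, such as diffraction.

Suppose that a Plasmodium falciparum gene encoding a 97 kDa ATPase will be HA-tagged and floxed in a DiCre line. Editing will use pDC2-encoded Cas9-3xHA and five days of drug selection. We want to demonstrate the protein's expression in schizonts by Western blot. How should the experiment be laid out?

Apparent mass, like Raman position, is a single coordinate, and strangers sharing it pass for the expected species. The unreferenced form here comes from Cas9, and could suggest ATPase expression where there is none.

Tagged Cas9 can still be made after selection ends, giving anti-HA bands around 168 and 95 kDa, the smaller probably through breakdown. The parent reveals neither. Therefore load stage-matched parent, DMSO- and rapamycin-treated edited parasites, and a control expressing the same Cas9 without another HA protein. Check that this control displays the 168 kDa band, and run the gel until 97 and 95 kDa separate. Excision, confirmed by PCR, supplies the unrelated property: assign to the ATPase only the band that both controls lack and rapamycin removes.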